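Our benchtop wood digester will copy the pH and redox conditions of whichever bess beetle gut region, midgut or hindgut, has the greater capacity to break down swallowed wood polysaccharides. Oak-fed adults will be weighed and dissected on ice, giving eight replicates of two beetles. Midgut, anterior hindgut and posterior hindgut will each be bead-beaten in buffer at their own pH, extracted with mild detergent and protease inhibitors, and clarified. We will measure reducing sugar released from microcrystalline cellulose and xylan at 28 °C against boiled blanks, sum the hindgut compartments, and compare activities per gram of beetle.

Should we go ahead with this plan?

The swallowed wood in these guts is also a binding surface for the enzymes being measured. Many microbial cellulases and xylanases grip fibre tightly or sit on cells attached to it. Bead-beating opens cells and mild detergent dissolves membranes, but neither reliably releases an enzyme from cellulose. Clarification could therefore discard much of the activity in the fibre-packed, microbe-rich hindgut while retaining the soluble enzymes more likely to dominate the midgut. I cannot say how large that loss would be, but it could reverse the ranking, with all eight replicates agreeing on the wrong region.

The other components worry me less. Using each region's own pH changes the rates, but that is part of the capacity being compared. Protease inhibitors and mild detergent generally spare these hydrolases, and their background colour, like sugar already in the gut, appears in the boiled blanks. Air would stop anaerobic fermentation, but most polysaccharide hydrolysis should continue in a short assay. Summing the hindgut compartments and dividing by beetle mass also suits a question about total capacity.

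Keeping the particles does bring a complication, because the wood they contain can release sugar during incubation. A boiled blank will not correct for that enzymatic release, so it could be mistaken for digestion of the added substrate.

The position of that wood matters too. Were all the enzymes in the tube in the same compartment as the food before the tissue was broken? Those in the gut fluid and on the fibre were, but those within the wall were not. Midgut epithelium makes digestive enzymes and is generally screened from particles by the peritrophic membrane, so it could hold considerable activity that is only stored or used on soluble fragments. Nothing guarantees that the hindgut wall holds a similar proportion. Whole segments could therefore point to the midgut even if more activity surrounds the wood in the hindgut.

I would revise the plan so that luminal activity decides. Cut each segment lengthwise, peritrophic membrane included, and rinse the fluid and wood away from the wall before disrupting either. Keep the particles in the assay, subtracting an unboiled control without added substrate. Record wall activity on its own, and copy the region whose contents give more activity per gram of beetle, with the hindgut compartments summed.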